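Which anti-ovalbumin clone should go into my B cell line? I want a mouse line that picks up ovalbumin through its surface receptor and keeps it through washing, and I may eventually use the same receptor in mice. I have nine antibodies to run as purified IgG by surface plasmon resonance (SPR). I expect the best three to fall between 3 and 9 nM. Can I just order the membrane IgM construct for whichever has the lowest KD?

Best answer: Order all three. Among anti-insulin antibodies, one that seems about twofold weaker by SPR can keep its antigen roughly ten times longer as a B cell receptor. That is known for a single pair sharing a heavy chain, on immature mouse B cells, so for ovalbumin it is a reason to check your order before discarding anything.

Let SPR remove the clearly weak binders. Express the rest as membrane IgM alongside a nonbinding control. Stain the receptor with a Fab, which avoids crosslinking, and gate on the same receptor level for every clone, so that high expression cannot pass for good binding.

Titrate singly biotinylated ovalbumin to saturation on ice. Occupancy is the background-subtracted signal divided by its saturating value. Then load labeled ovalbumin, add excess unlabeled protein, and fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

Before predicting capture in mice, repeat the comparison at 37 °C with the antigen they will encounter. Build your line from the clone with the best occupancy and retention on cells.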